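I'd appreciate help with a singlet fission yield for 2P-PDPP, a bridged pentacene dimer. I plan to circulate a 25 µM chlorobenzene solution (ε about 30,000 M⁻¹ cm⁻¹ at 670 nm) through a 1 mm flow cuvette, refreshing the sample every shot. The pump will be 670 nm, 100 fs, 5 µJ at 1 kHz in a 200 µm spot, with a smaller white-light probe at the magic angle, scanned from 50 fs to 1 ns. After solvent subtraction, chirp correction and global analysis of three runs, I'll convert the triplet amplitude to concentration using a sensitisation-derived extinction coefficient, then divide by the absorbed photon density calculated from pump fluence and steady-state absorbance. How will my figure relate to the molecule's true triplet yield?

I'll follow one dimer through the cell. It arrives fresh and in its ground state, so earlier shots don't matter. Then it meets 5 µJ spread over a 200 µm diameter, which is about 16 mJ/cm², or 5 × 10¹⁶ photons/cm². Its extinction coefficient corresponds to a cross-section of 1.1 × 10⁻¹⁶ cm², so the linear calculation has it absorbing about six photons within 100 fs.

It can't do that productively. Once excited, it is no longer the ground-state absorber that the spectrometer measured. Further photons pass by, stimulate emission, or drive it into higher or doubly excited states. It has no time to reset, and its two pentacenes can hold only two triplets.

My denominator misses all this. An absorbance of 0.075 implies 16% absorption, or about 8.5 × 10¹⁵ photons/cm², yet the path contains only 1.5 × 10¹⁵ dimers/cm². Even if every dimer made a triplet pair, I would calculate only about 35%. The smaller probe samples the most saturated part of the spot, and no plausible error in the sensitised extinction coefficient rescues a sixfold mismatch.

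So your figure will badly underestimate an efficient molecule's yield, reading roughly 35% or less even if the truth is 200%, and multiple excitation prevents a simple correction. I would drop to about 25–50 nJ, exciting only a few percent of the dimers, then confirm that the triplet amplitude is linear in pulse energy and take the yield from that slope.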